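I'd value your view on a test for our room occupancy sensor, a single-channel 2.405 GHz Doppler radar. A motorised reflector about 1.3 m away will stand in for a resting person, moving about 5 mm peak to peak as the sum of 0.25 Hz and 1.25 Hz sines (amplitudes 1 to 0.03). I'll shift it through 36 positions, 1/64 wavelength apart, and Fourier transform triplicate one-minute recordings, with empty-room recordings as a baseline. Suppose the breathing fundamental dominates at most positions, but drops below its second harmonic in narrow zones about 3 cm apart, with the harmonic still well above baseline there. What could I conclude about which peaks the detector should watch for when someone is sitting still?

The detector should watch both the breathing fundamental and its second harmonic, and accept either as evidence of occupancy. Here that means 0.25 and 0.5 Hz. For people, search roughly 0.15 to 0.5 Hz and the corresponding doubled frequencies.

Your pattern is what a single-channel radar should produce. The wavelength is about 12.5 cm, and sensitivity to small movements passes through a null every quarter wavelength, or 3.1 cm. At a null, the response is approximately quadratic, so the fundamental collapses while the second harmonic is at its strongest. Your motion gives a phase swing of about ±0.25 radians, making that harmonic roughly 6% of the best fundamental amplitude. It therefore wins only in zones a millimetre or so wide. The weak 1.25 Hz heartbeat peak fades at the same nulls, so it cannot fill the gap.

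Real breathing is not sinusoidal, but would that change which peaks to watch? Its own harmonics are normally weaker than its fundamental, and their direct signals fade at those same positions, which are set by wavelength and geometry. Squaring a realistic breathing waveform still gives a strong component at twice the breathing rate. Waveform shape will therefore alter the peak ratios and zone widths somewhat, while leaving the choice of peaks intact.

Since your harmonic stays well above the empty-room baseline, watching it covers the positions where a detector using only the fundamental could miss someone.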